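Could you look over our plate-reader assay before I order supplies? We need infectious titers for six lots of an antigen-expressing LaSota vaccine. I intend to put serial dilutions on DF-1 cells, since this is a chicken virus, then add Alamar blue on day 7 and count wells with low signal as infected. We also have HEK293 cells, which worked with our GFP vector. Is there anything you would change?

I would switch to adherent Vero in serum-free VP-SFM. Your dye detects infection through harm to cells, and DF-1 may show no evident damage. HEK293 may show only sparse rounding with the vaccine despite working with GFP, so either could leave infected wells uncounted.

Include 1 µg/mL TPCK-trypsin in all wells. On days 4 and 7, score aggregates and disrupted monolayers against mocks. Then add the dye, setting your cutoff below every mock. Evidence that the readouts agree is limited, so compare them on triplicate plates of your own vaccine.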